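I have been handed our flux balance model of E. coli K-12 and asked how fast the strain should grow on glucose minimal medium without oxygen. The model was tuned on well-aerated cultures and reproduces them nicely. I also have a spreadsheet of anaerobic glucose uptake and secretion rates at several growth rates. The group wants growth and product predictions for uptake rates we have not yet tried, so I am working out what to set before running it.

Fitted maintenance is a residual, absorbing whatever ATP the model believes is made. Its total reaches about 70 mmol/gDW/h in fast aerobic growth but stays near 20 anaerobically, almost regardless of growth rate. If I only close oxygen, I will underpredict fast growth.

I will therefore also fix measured growth and succinate secretion, and find the maintenance flux at which minimum glucose uptake matches each culture. Regressing that flux on growth rate gives replacement growth-associated (slope) and non-growth-associated (intercept) costs. Other labs report mixed results, so I will test against withheld acetate, ethanol and formate rates.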